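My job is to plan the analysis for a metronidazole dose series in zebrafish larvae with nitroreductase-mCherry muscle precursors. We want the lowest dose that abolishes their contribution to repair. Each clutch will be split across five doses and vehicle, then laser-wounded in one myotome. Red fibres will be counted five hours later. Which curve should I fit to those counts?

Variation between clutches would be most people's concern, but every clutch spans every dose, so I can account for it.

I'm less comfortable that the treatment destroys the very cells holding our marker. Once a marker can change hands, it no longer identifies whoever carries it. I remember that natural killer cells acquire CD3 from T cells they touch, and are then wrongly rejected as T cells.

For us, dead precursors would be the donors and laser-damaged fibres the recipients. Higher doses might release more mCherry even as they leave fewer cells to fuse. I don't know how large that effect would be, but it could hold the curve above zero and make me reject a dose that works.

Fitting must wait for a better count. Wounding after ablation can turn existing fibres red quickly and temporarily, probably by uptake, so those fibres are no evidence of fusion at any stage. I'll book imaging of the same myotomes before wounding, at five hours and daily for three days, with fixed settings. At each dose, I'll list pre-existing and fading label separately and exclude both. Only fibres gaining lasting label from about one to two days, timed against vehicle larvae, will go into the dose-response fit.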